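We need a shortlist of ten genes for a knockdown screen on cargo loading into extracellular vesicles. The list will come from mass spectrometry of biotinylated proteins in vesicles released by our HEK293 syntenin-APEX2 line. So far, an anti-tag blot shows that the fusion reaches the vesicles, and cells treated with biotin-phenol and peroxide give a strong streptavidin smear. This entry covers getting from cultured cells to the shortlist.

Most people would first add the reagents to the dish and harvest vesicles afterwards. That labels the cells but can leave the vesicles blank, so the shortlist would consist of bead background. Dilution in the medium is the suspected cause, and concentrating afterwards does not restore signal. Pellet the vesicles before labelling them.

1. Condition medium containing vesicle-depleted serum for about 48 hours. Remove it before adding any reagent, because cells and vesicles need separate reactions.
2. Spin at 300 × g for 10 minutes and 2,000 × g for 20 minutes to remove cells and debris. Skip a 10,000 × g spin if you want larger vesicles.
3. Concentrate about tenfold by ultrafiltration and pellet by polymer precipitation. Doing this before the reaction matters most, because it takes the vesicles out of the bulk medium.
4. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Change solutions gently to avoid losing material. Withhold peroxide from a matched pellet to define background.
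5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA with quenchers so that labelling cannot continue.
6. Blot about 25 µg per lane with streptavidin-HRP, and proceed only if the smear clearly exceeds the control. This check matters because support for the procedure is qualitative and narrow. Confirm vesicle identity by finding the fusion, Alix and CD81 without calnexin.
7. Capture both lysates on streptavidin beads, since polymer also precipitates contaminants. A strong eluate and faint flow-through from the labelled sample show that capture worked.
8. Run mass spectrometry and choose ten genes whose proteins are enriched over the control. Treat them as co-packaging candidates rather than direct binders, because the roughly 20 nm labelling radius covers much of a small vesicle.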